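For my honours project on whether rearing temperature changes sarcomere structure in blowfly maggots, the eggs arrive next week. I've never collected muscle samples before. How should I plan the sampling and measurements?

I'd use three temperatures, such as 18, 23 and 28°C, and compare the same body-wall muscle at the same developmental stage. Warm maggots develop faster, so sampling on the same day would confuse temperature with maturity. The start of wandering, when third instars leave the food, is a convenient landmark.

- Set up four containers per temperature, each with about 30 randomly assigned eggs and excess liver, around 2 g per larva. Crowded maggots generate heat, so log the temperature in the food. If possible, repeat with a second batch, swapping incubator temperatures.
- Check twice daily and take five or six larvae per container. Record their weight and time to wandering, since temperature can change body size even at the same stage.
- Pin each larva in cold, calcium-free saline with about 5 mM EGTA to relax the muscle. Cut along the dorsal midline, remove the organs and pin it flat with consistent, minimal stretch. Uneven contraction or stretching is likely to be your biggest source of error.
- Fix while pinned in 4% formaldehyde in PBS for 30 minutes in a fume hood. Wash in PBS with 0.1% Triton X-100, stain with fluorescent phalloidin overnight at 4°C, then wash and mount muscle side towards the coverslip. Avoid the hot-water killing used in forensic protocols, which damages muscle.
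- Image one identifiable ventral longitudinal muscle in two or three set abdominal segments, ideally by confocal at 20× to 40×. With the filenames coded, measure across ten sarcomeres and divide by ten, at three places per fibre. Also record fibre length, width, sarcomere number and any disrupted banding.

Average the measurements for each larva, then analyse container means or use a mixed model with container as a random effect, because sarcomeres from one animal aren't independent replicates.

Bigger Drosophila larvae can have longer sarcomeres, though this isn't consistent and may not apply to blowflies. Check by plotting sarcomere length against fibre length at each temperature. If they rise together, report the temperature comparison both overall and within a shared range of fibre lengths, to see how much size could explain.

Rear some spare eggs somewhere warm and practise dissecting as soon as they're big enough. Order the phalloidin, pins and silicone dishes now, as your warmest group could be wandering within five days.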